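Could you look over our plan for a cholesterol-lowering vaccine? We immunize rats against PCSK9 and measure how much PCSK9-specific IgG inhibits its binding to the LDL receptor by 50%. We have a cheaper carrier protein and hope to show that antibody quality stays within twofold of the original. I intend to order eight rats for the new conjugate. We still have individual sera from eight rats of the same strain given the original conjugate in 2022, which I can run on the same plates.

Your two conjugates would be tested in rats immunized years apart. Potency per microgram of specific IgG can shift two- to threefold between identically vaccinated cohorts, which could consume your entire margin. Sharing plates cannot remove a difference already present in the sera. The evidence is limited and comes from rabbits, but matching strain and schedule is not a proven safeguard.

1. Most importantly, randomize one batch of rats among the new conjugate, the original conjugate and negative controls. Immunize them together at one facility, repeating the original's regimen, with equal intervals from final dose to bleed.

2. Before ordering, estimate s, the between-rat standard deviation of log EC50, where EC50 is your 50% inhibitory concentration. With n rats per group, the confidence half-width is t × s × √(2/n), where t is Student's critical value. Keep it well below log 2.

3. Quantify all samples together against the same tag-free PCSK9. Convert ELISA units to mass by regression against affinity-purified specific IgG.

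4. Titrate purified IgG from every rat, balancing groups across plates. Include the individual 2022 samples as a separate group, never pooled with the fresh comparator.

5. Multiply each well's total IgG concentration by that rat's specific-to-total ratio. Fit a four-parameter logistic curve against log concentration and interpolate one EC50 per rat. Report lower bounds for rats that never approach 50% inhibition.

6. Report the geometric mean EC50 ratio from the concurrent groups. Claim equivalence only if its confidence interval lies between 0.5 and 2. A nonsignificant difference is insufficient.

7. Compare the 2022 samples with their original results to check for drift or storage damage. If they agree, any gap between them and the fresh comparator suggests a cohort or lot effect in your own system.

If you cannot add the comparator rats, describe the comparison as exploratory.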